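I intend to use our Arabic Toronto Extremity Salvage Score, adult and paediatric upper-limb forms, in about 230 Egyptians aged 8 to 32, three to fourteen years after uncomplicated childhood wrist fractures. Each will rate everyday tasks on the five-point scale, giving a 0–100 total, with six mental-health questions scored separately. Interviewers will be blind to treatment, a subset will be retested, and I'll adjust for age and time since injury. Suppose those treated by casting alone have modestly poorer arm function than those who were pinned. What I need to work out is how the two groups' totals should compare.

The TESS was designed for people who have had limb-salvage surgery for bone and soft-tissue tumours, and it asks about tasks such as dressing, writing and carrying shopping. Young people three to fourteen years past an uncomplicated wrist fracture will find almost all of these easy, which raises the question of a ceiling effect.

For the totals to separate, the casted group's deficit would have to make ordinary tasks noticeably difficult. A modest loss of grip strength, forearm rotation or endurance seldom does that, because daily life uses only part of the wrist's capacity and people compensate with the shoulder or other hand. Someone with a slightly weaker wrist and someone fully recovered will both answer "not at all difficult".

I therefore expect both groups to have medians at or near 100, with many tied scores and means within perhaps a point or two, even though the real difference exists. Blinding and adjustment cannot recover information that the questions never captured, and retest agreement could look excellent simply because people score 100 twice. The separate mental-health questions add no range.

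Similar totals would not show that casting and pinning give equal function. Before recruiting all 230, I should pilot about 30 and count the maximum scores. The main comparison should use more demanding measures, such as grip strength and wrist and forearm motion against the uninjured side, plus a sport or heavy-work questionnaire, with TESS as a secondary outcome.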